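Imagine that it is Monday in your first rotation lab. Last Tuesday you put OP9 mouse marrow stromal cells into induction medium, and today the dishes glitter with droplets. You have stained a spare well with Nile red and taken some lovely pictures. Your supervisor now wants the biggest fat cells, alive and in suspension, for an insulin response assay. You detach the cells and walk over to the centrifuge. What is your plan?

If you remember one thing today, make it this: look at both ends of the tube before you throw anything out. You learned that fat cells float, and mature ones from tissue do. So can those grown from human marrow stroma, C3H10T1/2 cells or mouse ear mesenchyme. But with your six-day OP9 cells, expect the pellet to contain everybody, from 7 µm youngsters to 40 µm adipocytes, with plenty over 35. Skim the top, bin the rest, and your experiment goes in the waste. Why do cultures differ? We do not know.

So first, mix the suspension and put a little aside. That tells you what you started with.

Second, give the rest a gentle spin, and put the surface, the liquid and the pellet under the microscope. You want objects with both lipid and a nucleus.

Third, count and measure the pelleted cells against your starting sample, watching those over 30 µm. The evidence here is descriptive, so nobody can promise they all come down. If some are missing, hunt higher in the tube. Loose oil suggests they burst. Do this again whenever you switch lines, differentiate longer or use denser medium.

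Fourth, decide which cells are mature from their width and their droplets. Nile red alone will fool you, because many little cells light up too.

Fifth, purify. If you have a floating layer, take it and wash it. Otherwise, or if you need particular sizes, separate gently by size. A standard fluorescence sorter can lose half your large cells at 10 psi and virtually all the biggest at 20. Deterministic lateral displacement, which nudges big cells sideways through tiny pillars, should lose less than a tenth.

Finally, calibrate that device on your own cells. For OP9, 42 µm gaps and a one-fifteenth row shift cut at about 19 µm. Stir and filter what goes in, then softly spin down what comes out, because it will be some forty times more dilute.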